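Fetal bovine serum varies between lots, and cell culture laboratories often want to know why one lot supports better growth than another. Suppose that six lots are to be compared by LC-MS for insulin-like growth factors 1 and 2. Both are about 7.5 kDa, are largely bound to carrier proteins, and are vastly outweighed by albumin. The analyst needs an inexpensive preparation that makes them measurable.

Acetonitrile can separate small proteins from the bulk, provided that the serum is diluted in water alone. Most abundant protein is insoluble by 60% solvent, whereas 50% leaves more behind. Salts shift small proteins towards earlier precipitation and can erase the separation. Buffered urea, although tempting for bound targets, is thus a poor diluent. The urea may also keep albumin soluble, and acetonitrile supplies partial unfolding anyway.

For a final fraction f, multiply the aqueous volume by f/(1 − f). Thus 50 µL of serum plus 50 µL of water takes 150 µL of acetonitrile. Mix, bath-sonicate at 20 °C and centrifuge at 12,000 × g, allowing 10 minutes for each of the last two operations. Vacuum-dry the supernatant.

Each growth factor requires its own validation. Survey 45–70% in increments of five, following albumin by staining and the targets by immunoblot in pellet and supernatant. Use the lowest successful percentage, or increase the water if there is none. Determine recovery from intact spikes added before and after precipitation.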